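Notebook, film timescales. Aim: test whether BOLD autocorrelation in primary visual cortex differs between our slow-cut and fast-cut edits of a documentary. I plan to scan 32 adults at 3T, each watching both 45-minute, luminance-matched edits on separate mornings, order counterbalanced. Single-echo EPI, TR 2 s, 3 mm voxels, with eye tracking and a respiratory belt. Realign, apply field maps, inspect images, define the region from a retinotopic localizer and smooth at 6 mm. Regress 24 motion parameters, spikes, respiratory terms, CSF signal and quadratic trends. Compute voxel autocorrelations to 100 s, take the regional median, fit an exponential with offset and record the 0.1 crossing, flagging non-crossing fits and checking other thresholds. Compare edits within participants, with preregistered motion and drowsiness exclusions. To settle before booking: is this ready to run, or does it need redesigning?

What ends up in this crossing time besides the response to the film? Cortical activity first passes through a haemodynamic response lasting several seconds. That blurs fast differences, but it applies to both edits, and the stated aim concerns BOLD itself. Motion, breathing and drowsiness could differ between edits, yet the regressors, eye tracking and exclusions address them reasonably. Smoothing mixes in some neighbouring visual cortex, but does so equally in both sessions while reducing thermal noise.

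Slow artifacts could also enter, so when would they change the answer? I would worry if the target were ventromedial prefrontal cortex, where low temporal signal-to-noise ratio (tSNR) can go with misleadingly long autocorrelation. Labs differ on that relationship, so it needs checking in one's own data. I would also worry if the aim were to rank regions of unequal signal quality or compare absolute timescales across scanners.

This design does none of those things. Primary visual cortex lies far from the sinuses, and each person supplies both conditions under one protocol, so fixed differences in signal quality favour neither edit. Order is counterbalanced, and residual drift that destabilizes crossings should show in the planned fit and threshold checks.

It is ready to run. I would book both 45-minute sessions for all 32 adults and keep the analysis, glancing at tSNR maps when inspecting the images.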